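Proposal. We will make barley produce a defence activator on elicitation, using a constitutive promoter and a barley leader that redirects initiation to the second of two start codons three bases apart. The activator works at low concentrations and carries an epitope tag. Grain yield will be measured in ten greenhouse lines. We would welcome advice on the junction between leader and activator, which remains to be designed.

Review. This project needs a potent product to be absent until called for. Most switches only turn expression down, and a responsive target notices the rest. An estradiol-controlled auxin gene, for example, can promote callus growth before any estradiol is given.

Your obvious choice would be to make the first start an out-of-frame decoy. That diverts only the ribosomes that initiate there, and others will probably continue to the activator. I would suspect chronic defence and a yield penalty, which you might blame on the activator itself.

I recommend the frameshift plus two changes: a strong Kozak context at the decoy and a spacer of about 15 nucleotides. Three native bases, one inserted base and the spacer give 19. Leave the leader full length. Although evidence is limited to one leader, neither change is enough there by itself, and strengthening the decoy doesn't abolish induction. Before making lines, compare single and combined changes by immunoblot in mock-treated and elicited barley cells.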